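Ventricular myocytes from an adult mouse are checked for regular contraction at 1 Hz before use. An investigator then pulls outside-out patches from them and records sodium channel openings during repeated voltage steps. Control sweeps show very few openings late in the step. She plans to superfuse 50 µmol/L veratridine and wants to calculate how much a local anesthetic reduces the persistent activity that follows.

First establish whether sodium entry can accumulate or change the voltage, because this decides the dose range.

Suppose that a membrane has N channels, of which a fraction f is modified. If these have open probability p and unitary current i, their mean current is I = Nfpi. Flowing for time t into a cell of volume V, it raises sodium by |I|t/(FV) per beat before extrusion, where F is the Faraday constant.

In an intact, paced myocyte, the current also lengthens t. Successive increments build up, and sodium/calcium exchange converts them into calcium loading. A tiny f can then suffice, so one would titrate from around 20 nmol/L against unpaced transients to avoid irreversible overload.

These patches, however, are excised. The voltage command fixes t, the solutions fix sodium, and no cell remains to overload. The signal simply scales with f, and with so few channels present, f must be substantial.

She should therefore use 50 µmol/L as planned, average the leak-subtracted late current over many sweeps, and calculate inhibition as 1 − I(veratridine plus anesthetic)/I(veratridine alone).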